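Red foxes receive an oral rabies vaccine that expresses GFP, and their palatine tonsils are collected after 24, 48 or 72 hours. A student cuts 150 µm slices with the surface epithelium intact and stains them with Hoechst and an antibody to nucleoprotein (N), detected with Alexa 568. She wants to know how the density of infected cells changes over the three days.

**1. Which cells should she count as infected?**

She should count every nucleated cell whose cytoplasmic N exceeds a cutoff set from unvaccinated tonsil and secondary-only controls. She should also search for foci in the N channel, recording GFP only after cells are selected. Density is (double-positive + N-only cells) / surveyed volume, including areas without foci.

**2. Why would demanding both markers mislead her?**

The markers agree at 24 hours, but from 48 hours some cells rich in N lack visible GFP, probably because N inclusions outlast the soluble reporter. If a fraction f of N-positive cells lacks GFP, she captures only 1 − f of them. The shortfall affects the later samples, so it resembles clearance.

**3. How can she tell how much this matters in her tissue?**

The evidence is sparse and gives no value for f, so she must calculate it per animal and plot it over time beside both markers' densities. Steady N counts with falling green counts suggest reporter loss. She should confirm cytoplasmic inclusions in N-only cells and flag debris or signal restricted to phagosomes.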